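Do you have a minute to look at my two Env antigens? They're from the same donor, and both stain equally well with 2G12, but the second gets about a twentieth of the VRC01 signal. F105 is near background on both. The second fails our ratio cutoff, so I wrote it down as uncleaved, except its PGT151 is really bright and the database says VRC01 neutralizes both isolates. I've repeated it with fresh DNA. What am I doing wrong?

Probably nothing, apart from the label. Your second Env looks cleaved. PGT151 strongly prefers cleaved trimers, and uncleaved Env usually binds F105 well, so both results point the same way. Matching 2G12 signals suggest similar expression.

The ratio is what's misleading you. It assumes VRC01 binds both Envs equally well, and with F105 near background, you're mostly measuring VRC01 binding divided by noise. Even Envs from one donor can differ considerably in loop D, V5 and the glycans around the CD4 binding site. Check position 197 in particular, since a glycan there can shield the site enough that a cleaved Env barely stains, even though VRC01 neutralizes the virus. Compare the actual IC50 values, though they may differ only modestly, and check that your clone matches the sequence that was tested.

I'd change the entry to "likely cleaved, low VRC01 binding" and carry on, using PGT151 and F105 each normalized to 2G12 after mock subtraction instead of that cutoff. If the VRC01 difference matters for your project, titrate it on both from about 0.05 to 50 µg/mL for an hour at room temperature, with 3BNC117 alongside. A narrowing gap would indicate weaker or slower binding. If the 197 glycan is present, N197D may restore binding, but check that the trimer stays closed, with PGT151 preserved and 17b low. Should you need direct proof of cleavage, a reducing blot of biotinylated surface protein beside a cleavage-defective mutant will provide it, but there's no need for another DNA prep.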